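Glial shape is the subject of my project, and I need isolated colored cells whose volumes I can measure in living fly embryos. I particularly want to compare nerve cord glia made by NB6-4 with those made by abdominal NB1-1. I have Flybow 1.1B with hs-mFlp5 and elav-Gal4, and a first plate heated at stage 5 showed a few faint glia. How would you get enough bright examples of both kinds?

Add repo-Gal4 for brightness, but above all give each target its own heat-shock cohort. Color switching seems to happen in neuroblasts that have already left the neuroectoderm. A stage 5 pulse can catch early NB1-1, but it rarely yields NB6-4, and a stronger driver cannot fix that.

Start from one-hour lays at 25°C. For NB1-1, shock at stages 5–8, hold at 14.5°C for 16–18 hours, and rewarm at 25°C for 5.5 hours. For NB6-4, shock different embryos at stage 11, hold at 14.5°C for 20 hours, and rewarm for 2 hours. For both, try 28 minutes at 37°C on sealed agar plates, reducing the time if labeled cells overlap. Image at stages 16–17.

Assign origin by comparing cell position and any sibling axons with dye-labeled references. Do not reject an NB1-1 clone for lacking aCC and pCC, since the first division often precedes the switch. Report volume per cell, because clone totals may omit siblings.

These windows have not been optimized, so record your yields and move the pulse toward delamination if either target remains rare.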